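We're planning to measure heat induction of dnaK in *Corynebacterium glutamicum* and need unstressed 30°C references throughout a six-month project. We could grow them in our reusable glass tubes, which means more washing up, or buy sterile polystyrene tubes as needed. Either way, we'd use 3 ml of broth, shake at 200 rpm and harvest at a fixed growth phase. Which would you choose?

Buying as needed would put your reference cells in contact with a succession of production lots. Goods that meet the same specification can still differ in ways that cells notice, and the response then gets attributed to the organism. People testing dried algae on mammalian cells face something similar: one alga can seem far more toxic than another because of removable material in the powder, possibly leftover medium salts.

For you, the unlisted contribution would come from the tube. If it raised resting dnaK expression, the heat response would look too small, or seem to change midway through the project. I don't know that this happens in your species, but there is reason to check. In its relative *Rhodococcus equi*, some plastic tubes turn on the temperature-controlled vapA gene at 30°C, to roughly seventy times the level in glass. This varies from lot to lot, has no known mechanism and, unlike the algal problem, doesn't reliably wash away.

I would use glass for starters, references and heated cultures alike. If the washing up becomes a burden, compare several polystyrene tubes from one lot with glass at 30°C, keeping volume and shaking equal. If dnaK agrees within replicate variation, reserve enough of that lot to finish, and test any replacement the same way.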